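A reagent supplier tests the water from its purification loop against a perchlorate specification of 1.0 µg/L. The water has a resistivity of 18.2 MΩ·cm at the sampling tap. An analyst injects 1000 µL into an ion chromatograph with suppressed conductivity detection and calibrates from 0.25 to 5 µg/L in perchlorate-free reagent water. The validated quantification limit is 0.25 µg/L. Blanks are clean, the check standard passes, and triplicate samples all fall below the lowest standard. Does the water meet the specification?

Most people would read the result straight from the calibration line, and here they would be right. The reason follows from how the signal is formed.

First, a standard of concentration C gives an area A = kC, where k is the slope at the chosen injection volume and the intercept is taken as negligible.

Second, a sample gives A = RkC, where R is its response relative to an equal standard. The reported concentration, A/k, therefore equals RC, and the true concentration is the reading divided by R.

Third, consider what lowers R. Chloride, sulfate, nitrate and carbonate produce a large peak, and perchlorate becomes distorted and hard to integrate on its tail. With tens of mg/L of these ions, as in tap water, a large injection can give an R of roughly 0.5 to 0.7 near 1 µg/L. More volume or less perchlorate makes matters worse, and a repeatable reading just below a limit can then conceal an exceedance. The effect is not equally evident in every laboratory, so anyone analysing such water should measure R by spiking a similar perchlorate-free water at the limit.

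Fourth, apply this to the present sample. A resistivity of 18.2 MΩ·cm is essentially that of pure water, which rules out anions at anything approaching mg/L levels. There is no large peak to ride on, and the sample has the same background as the standards. R is therefore effectively 1, and C = A/k.

The analyst can proceed in the ordinary way:

1. Keep the 1000 µL injection for its sensitivity.
2. Accept the run on its blanks and check standard, which represent this sample well.
3. Compare the sample responses with the lowest standard, without cleanup or correction.
4. Report perchlorate as less than 0.25 µg/L.

The water meets the specification.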